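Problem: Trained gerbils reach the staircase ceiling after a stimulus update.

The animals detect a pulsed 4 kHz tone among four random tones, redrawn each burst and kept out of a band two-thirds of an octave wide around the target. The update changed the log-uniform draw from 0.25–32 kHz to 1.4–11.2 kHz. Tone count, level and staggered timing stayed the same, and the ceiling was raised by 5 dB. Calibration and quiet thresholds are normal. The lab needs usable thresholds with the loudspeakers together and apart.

Reset the staircase around an on-frequency reference. Measure each animal's threshold with four masker tones within a third of an octave of the target, at the usual level and timing. Take this as your first estimate for the new range with the loudspeakers together, and start comfortably above it. Until you have that measurement, allow for thresholds about 20 dB higher than before, within safe output limits.

The extra 5 dB covers only the density change. Excluding the protected band, the width fell from 6.33 to 2.33 octaves, giving 10 log10(6.33/2.33), or about 4 dB. However, a repeated tone that stands out among widely scattered tones can become hard to pick out when they all fall within about three octaves. Masking can then be as strong as if the tones were inside the protected band.

Once the tracks converge, complete these steps.

1. Subtract each animal's quiet threshold from its masked thresholds. Expect the best performers to worsen most and the animals to become more alike.
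2. Interleave the old and new ranges in the same animals, so that practice does not distort the comparison.
3. Add a condition that matches tones per octave. Eleven tones over the old range approximately match four over the new one.
4. Calculate spatial release within each range as the co-located threshold minus the separated threshold. Do not reuse the old baseline.
5. Check individuals for floor effects. An animal already near quiet has little masking to lose. Release may grow greatly with the narrow range, although strong masking does not guarantee it.

The 20 dB allowance rests on limited human evidence, so let your interleaved gerbil measurements replace it. Expect less if baseline masking was already strong, as with frequencies fixed across bursts. The figure is untested for noise, speech or dense maskers, and it does not apply to a band far from the target.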